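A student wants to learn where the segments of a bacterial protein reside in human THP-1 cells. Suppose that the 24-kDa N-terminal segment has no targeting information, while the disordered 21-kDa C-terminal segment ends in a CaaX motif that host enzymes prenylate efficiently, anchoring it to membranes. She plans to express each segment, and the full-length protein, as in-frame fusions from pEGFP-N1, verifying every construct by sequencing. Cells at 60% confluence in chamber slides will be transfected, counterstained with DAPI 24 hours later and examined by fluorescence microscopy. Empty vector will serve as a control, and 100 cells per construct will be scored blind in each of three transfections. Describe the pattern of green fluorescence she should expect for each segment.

Consider what the C-terminal segment looks like as it leaves the ribosome. In pEGFP-N1, the insert comes first and EGFP follows, so an in-frame fusion continues past the CaaX motif through a linker and about 240 more residues. Prenyltransferases need that cysteine to be fourth from a free carboxyl terminus. The motif is now internal, so the protein will stay unprenylated however long she waits, although its sequence is perfectly correct. Keeping the stop codon would restore prenylation but leave the protein without EGFP.

The fusions are about 51 and 48 kDa, small enough to enter nuclei gradually over 24 hours, so strong nuclear exclusion is unlikely. THP-1 cells also grow in suspension and transfect poorly, so she will need to attach them, usually with PMA, but that mainly affects how many cells she can score.

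She should expect diffuse green fluorescence through the cytoplasm and nucleus for both segments, much like empty vector, though perhaps less nuclear. The full-length fusion will also lack its anchor and should be diffuse and more cytoplasmic. To see the real targeting, she should use pEGFP-C1, leaving CaaX at the very end, alongside a cysteine-to-serine control. The C-terminal segment should then mark the plasma membrane, internal membranes or both, while the N-terminal segment stays diffuse.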